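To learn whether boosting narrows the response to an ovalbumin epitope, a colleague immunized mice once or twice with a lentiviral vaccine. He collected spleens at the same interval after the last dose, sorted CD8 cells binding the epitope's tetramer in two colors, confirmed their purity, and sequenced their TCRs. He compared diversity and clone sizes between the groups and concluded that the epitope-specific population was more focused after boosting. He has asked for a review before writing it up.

His design supports this kind of conclusion. Trouble with attribution arises when a vectored vaccine is assessed from the whole T-cell repertoire. In that setting, the vector preparation alone can reduce diversity about as much as the vaccine, even when ELISPOT strongly favors the antigen, so empty-vector recipients must also be sequenced. These libraries, however, came from verified tetramer-binding cells. Clones responding to particle proteins or production residues were largely discarded at the sorter. He needs no additional arm for this question and can finalize the ordinary analysis as follows.

1. He should record the gates, purity and cell yield for each mouse, confirming that comparable numbers of cells entered the libraries. A small input can make a population look artificially narrow.

2. He should downsample the libraries to the same depth and convert clonotype counts into frequencies, p.

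3. He should calculate D = exp(−Σ p ln p) and compare log10 D between the once-dosed and twice-dosed groups. Each spleen came from a different mouse, so the comparison is unpaired, and the difference should carry a confidence interval.

4. He should add up frequencies within clone-size classes bounded at 0.01%, 0.1% and 1%, as far as his cell numbers resolve them. This shows whether large clones occupy more of the response after boosting.

5. He should tabulate V and J usage and shared clonotypes, looking for patterns that recur across mice. Little exact overlap would be unsurprising, since even inbred animals recruit largely individual repertoires.

Provided the difference holds up against variation among mice, he can report that the splenic response to this epitope was less diverse after boosting. The claim should stay with that population, because other epitopes and the bulk repertoire need not follow the same trend.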